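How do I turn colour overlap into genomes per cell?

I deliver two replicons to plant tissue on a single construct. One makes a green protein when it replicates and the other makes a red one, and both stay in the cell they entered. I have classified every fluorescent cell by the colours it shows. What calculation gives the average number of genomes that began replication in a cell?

Most people would put the double-positive fraction f into λ = 4 artanh(f). That assumes each colour supplies half the founders, but a shared construct only equalises delivery. If one colour starts less often, doubles become rarer and your answer can be half the true value. Alone, f gives just a lower bound.

Keep green-only (G), red-only (R) and double (B) counts separate. For independent Poisson founders, the green mean is ln(1 + B/R) and the red mean is ln(1 + B/G). Add them for λ, the founders per cell, and report green's share of that sum too.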